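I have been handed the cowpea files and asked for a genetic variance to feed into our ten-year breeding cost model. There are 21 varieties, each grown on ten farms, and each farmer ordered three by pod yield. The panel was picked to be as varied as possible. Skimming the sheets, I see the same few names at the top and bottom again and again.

That consistency worries me. If I estimate means from ranks and then run inverse-variance-weighted REML, those varieties will have huge variances and barely count. I would probably undersell breeding.

I need roughly 30 farms each if genetic SD is under twice residual SD, and perhaps over 100 otherwise. I have ten. Those guides are only simulation-based, so I'll simulate our layout at SDs above my estimate, rank, refit and check recovery. If the spread comes back shrunken, I'll keep every variety, supply only the order and request more farms.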